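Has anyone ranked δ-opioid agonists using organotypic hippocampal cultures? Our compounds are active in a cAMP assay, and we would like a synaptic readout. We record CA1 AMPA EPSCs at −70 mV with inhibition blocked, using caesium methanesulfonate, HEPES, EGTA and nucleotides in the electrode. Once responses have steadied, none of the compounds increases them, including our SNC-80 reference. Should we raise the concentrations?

Change the electrode solution first by adding 0.1 mM spermine. These agonists seem to enlarge EPSCs by easing polyamine block of calcium-permeable AMPA receptors. A polyamine-free pipette can remove that block before the compound arrives, even at −70 mV, and a higher dose cannot relieve a block that has gone.

Validate the assay with 1 µM SNC-80, alternating old and supplemented solutions in sister cultures with inhibition still blocked. Follow each EPSC from membrane rupture, and divide its average at 10–15 minutes by its average during the first half-minute. Then treat for 10–20 minutes. Early growth and no drug response without spermine, alongside a ratio near one and enhancement with it, would support washout. Check whether 200 µM NASPM reverses the enhancement before ranking compounds.

This validation matters because support comes largely from juvenile mouse CA1, and laboratories differ in what they find. Your cultures may behave differently. Avoid substituting a µ agonist as the positive control, since some produce only disinhibition even in undialysed tissue.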